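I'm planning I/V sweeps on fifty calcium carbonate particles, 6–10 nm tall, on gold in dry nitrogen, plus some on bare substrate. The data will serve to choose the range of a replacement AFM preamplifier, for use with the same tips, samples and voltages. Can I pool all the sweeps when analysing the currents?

With contacts this close, part of a reading may owe nothing to the material between them. Tip–substrate leakage, whose origin is unknown, can masquerade as particle conduction up to about 20 nm. Reports are mixed, so anyone claiming that such particles conduct should check their own limit against insulating and conducting references.

That error arises only when current is assigned to a particular route, though, and you are sizing an amplifier. It must handle the total, including any leakage, and the total is what you'll record.

So pool the sweeps. Take the peak current from each, and choose a range that covers the largest with some headroom while still resolving the smaller ones.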